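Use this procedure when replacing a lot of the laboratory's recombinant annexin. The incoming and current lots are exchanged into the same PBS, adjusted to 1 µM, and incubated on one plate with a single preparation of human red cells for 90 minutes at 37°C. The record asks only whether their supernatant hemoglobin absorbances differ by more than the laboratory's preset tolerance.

1. Run both lots and PBS in triplicate, so that well-to-well scatter is visible.
2. Subtract PBS as usual. Red cells reportedly lyse in PBS alone, and apparently less with albumin, which matters when calling a protein inactive. Here you are only comparing matched lots.
3. Subtract the current lot's corrected mean from the incoming lot's. The shared baseline cancels, so albumin wells would change nothing.
4. Accept the incoming lot if the difference is within tolerance, and reject it otherwise.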